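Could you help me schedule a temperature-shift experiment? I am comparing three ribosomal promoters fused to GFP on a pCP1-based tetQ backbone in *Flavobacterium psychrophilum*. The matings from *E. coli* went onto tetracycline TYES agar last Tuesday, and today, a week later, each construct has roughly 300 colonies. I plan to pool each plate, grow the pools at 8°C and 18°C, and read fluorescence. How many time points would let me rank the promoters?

Establish that your cells carry the reporters before choosing time points. Tetracycline TYES can produce hundreds of plasmid-free recipient colonies within 6–7 days, so a dim pool might contain no reporter at all.

Swap the tetQ coding region for aac(6′)-aph(2″), keeping its expression signals, and mate again on 10 µg/mL gentamicin selection. Include a matched mating with plasmid-free donor, since strains may differ. Pick around days 3–4, while that control is empty, then restreak and verify by plasmid extraction. Build your time course from those verified clones.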